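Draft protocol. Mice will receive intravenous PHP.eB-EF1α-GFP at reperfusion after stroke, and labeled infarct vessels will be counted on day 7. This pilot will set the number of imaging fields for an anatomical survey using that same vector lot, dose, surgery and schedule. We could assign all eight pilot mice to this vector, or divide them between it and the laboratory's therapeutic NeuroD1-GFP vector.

Comments. Planning from a reporter is risky when the later experiment carries another payload or uses another host condition, since either can shift the labeled population. GFP alone, for instance, greatly overpredicts day-7 vessel labeling by NeuroD1-GFP after stroke. That error needs something to change between pilot and experiment. Here the reporter is the final vector, in the same model, so a NeuroD1 group would describe a construct the survey never uses. Take the first option.

1. Inject all eight mice with the GFP vector at reperfusion.
2. Co-stain GFP and CD31 on day 7.
3. Set the number of fields from labeled vessel density and its variation.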